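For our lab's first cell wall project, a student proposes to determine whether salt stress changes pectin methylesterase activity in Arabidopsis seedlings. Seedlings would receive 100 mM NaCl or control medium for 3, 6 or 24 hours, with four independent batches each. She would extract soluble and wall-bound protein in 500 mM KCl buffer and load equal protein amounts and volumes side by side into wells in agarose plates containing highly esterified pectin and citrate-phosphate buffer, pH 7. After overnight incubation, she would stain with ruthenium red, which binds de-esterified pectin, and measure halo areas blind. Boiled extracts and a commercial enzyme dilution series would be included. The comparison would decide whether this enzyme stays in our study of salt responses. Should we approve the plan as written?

Because this comparison decides whether the enzyme stays in the study, both a difference and an absence of difference need to be interpretable.

A false difference could come from sodium carried over from treated seedlings, since cations affect pectin methylesterase. That contribution should be small beside 500 mM KCl. Nonenzymatic staining is covered by the boiled extracts, halo saturation by the dilution series, and plate or observer bias by adjacent loading and blind scoring. A reproducible difference would thus credibly show a change in extractable activity.

Equal halos are harder to read. They would appear if salt did nothing, but would they also appear if salt strongly changed activity in the wall? It is established biochemistry that these enzymes bind electrostatically to pectin, and that cations can free them to act on further substrate. Treatment with 100 mM NaCl could therefore stimulate enzyme already present, without changing its amount or leaving any lasting modification. Extraction then puts control and treated enzyme into the same, much stronger salt, and the plate gives both the same pH and substrate. The difference would be erased. Regulation by inhibitor proteins could also be lost, as many of those complexes weaken at neutral pH or high ionic strength.

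Nothing in the design separates that outcome from a true lack of response. All batches and time points pass through the same buffer, and the standards would look perfect either way. Gentler extraction would not restore the wall's conditions and would leave bound enzyme behind. Whether salt really acts this way here is uncertain, but the risk is substantial because the treatment is itself an ionic change.

What survives harvesting is the enzyme's product, the de-esterified pectin in the seedlings' own walls. The plan should therefore not be approved as written. Keep the plates, but heat-inactivate part of each batch at harvest, prepare walls, and measure methyl esters released by saponification relative to uronic acid. A shift in either readout keeps the enzyme in the study, and unchanged halos alone must not remove it.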